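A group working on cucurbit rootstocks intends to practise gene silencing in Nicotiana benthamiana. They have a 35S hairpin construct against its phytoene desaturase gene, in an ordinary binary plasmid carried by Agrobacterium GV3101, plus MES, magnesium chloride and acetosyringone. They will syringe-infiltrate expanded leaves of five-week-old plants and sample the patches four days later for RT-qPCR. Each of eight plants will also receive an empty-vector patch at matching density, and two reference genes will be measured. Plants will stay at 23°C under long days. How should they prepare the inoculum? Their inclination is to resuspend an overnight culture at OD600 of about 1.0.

Bacteria leaving an overnight culture are sitting in spent medium and antibiotics, neither of which belongs in a leaf. Pelleting removes both, and a couple of hours in MES, magnesium chloride and acetosyringone gives them a mildly acidic environment in which to begin inducing their virulence genes. After infiltration, the water soaking clears, the bacteria attach to mesophyll cells, and T-DNA transfer follows over the next day or two. A temperature of 23°C suits that process, and expanded leaves on five-week-old plants are easy to fill.

From the plant cell's side, an OD600 of 1.0 is a substantial but ordinary exposure. It could provoke some yellowing or defence signalling, but N. benthamiana generally tolerates GV3101 at this density for four days, and the matched empty-vector patch on each plant experiences the same burden. Two reference genes help guard against a shifting baseline. High density is also useful here, because untransformed cells would dilute the measured knockdown. There is little to gain from a density titration.

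The hairpin should be transcribed and diced within about two days, leaving time for phytoene desaturase mRNA to fall before harvest. Because this plasmid does not produce a spreading virus, silencing should remain largely local over that interval and is unlikely to compromise a separate control patch. Mature tissue will probably stay green, since its pigments are already made, but the readout is RNA and does not depend on bleaching. At extraction, the sample will also contain hairpin RNA and bacterial plasmid carrying part of the target sequence. An amplicon within that part would count the construct as well as the native message and could hide successful silencing.

They should follow their inclination. Pellet the overnight cultures, resuspend both strains at OD600 1.0 in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, and leave them at room temperature for two to three hours before infiltrating. The only precaution is to use qPCR primers that amplify a region of the native transcript outside the hairpin fragment.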